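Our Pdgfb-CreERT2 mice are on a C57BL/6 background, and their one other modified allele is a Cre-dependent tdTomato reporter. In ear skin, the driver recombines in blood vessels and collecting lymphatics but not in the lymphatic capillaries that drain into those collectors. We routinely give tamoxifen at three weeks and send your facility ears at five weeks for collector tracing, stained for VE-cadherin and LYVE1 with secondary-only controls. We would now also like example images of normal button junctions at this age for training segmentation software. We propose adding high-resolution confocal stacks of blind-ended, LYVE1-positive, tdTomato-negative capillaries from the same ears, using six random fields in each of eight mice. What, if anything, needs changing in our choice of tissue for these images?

I need these capillaries to show ordinary five-week junctions. If they are normal, I expect blind-ended, LYVE1-positive vessels with discontinuous VE-cadherin along oak-leaf-shaped cells. What could pass the same selection and still be abnormal?

Being tdTomato-negative does not by itself protect a capillary, because it drains into recombined collectors and takes up fluid from recombined blood vessels. If either had lost a gene needed for drainage or barrier function, its junctions could change indirectly. But the only other modified allele here is the reporter. Recombination switches on a fluorescent protein and deletes no functional gene, so that route has no starting point.

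I next consider tamoxifen and CreERT2 itself. Direct Cre toxicity needs activity in the cell, and the driver does not recombine in these capillaries. An indirect effect would require enough damage to other vessels to remodel capillary junctions two weeks later. Induction comes after the main neonatal period of vascular growth, and the collectors are already traced in these same ears, where gross disruption would be visible. I cannot exclude a subtle shift in button proportions after tamoxifen, but the software is learning to outline junctions, and such a shift would not make those outlines wrong.

Some junctions may still be intermediate or zipper-like at five weeks. That is part of normal tissue at the requested age, and random fields will sample it fairly.

Could I be picking the wrong vessels? An unrecombined collector could lack tdTomato, but it would not also be blind-ended and LYVE1-positive. VE-cadherin already labels the structure of interest, and the secondary-only controls cover background. Forty-eight stacks across eight mice give a reasonable spread of examples within and between animals.

I see nothing that needs changing in the choice of tissue, and I would add the stacks from the same ears as proposed.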